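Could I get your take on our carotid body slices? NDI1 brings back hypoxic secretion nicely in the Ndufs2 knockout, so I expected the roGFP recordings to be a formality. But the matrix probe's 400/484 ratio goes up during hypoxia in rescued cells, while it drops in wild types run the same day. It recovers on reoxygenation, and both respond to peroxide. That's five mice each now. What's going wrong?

Probably nothing is going wrong. NDI1 can turn the normal hypoxic fall in glomus cell matrix ROS into a rise while restoring secretion. A reversible rise across five mice, with same-day controls going the other way, fits that well. Peroxide only shows that the probe responds, however, so I would consider three explanations, in this order.

1. NDI1 adds a matrix ROS source. Normally, matrix dehydrogenases make less ROS as oxygen falls. But hypoxia also backs up the quinone pool and stalls NDI1, which faces the matrix and probably leaks enough electrons there to outweigh that decrease. Wild types expressing NDI1, if available, should show the rise too, because NDI1 appears to override complex I.
2. Autofluorescence contaminates the 400 nm channel. NAD(P)H rises reversibly in hypoxia and could dominate if the probe is dimmer in rescued cells. Record probe-free slices of both genotypes at identical settings, then subtract that time course or increase probe expression. Any GFP reporter coexpressed with NDI1 also contaminates the ratio and should be removed.
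3. The probe is partly mistargeted. Import depends on membrane potential, and the cytosol and intermembrane space normally oxidize in hypoxic glomus cells. Check colocalization with a mitochondrial marker and exclude cells with diffuse signal.

The quickest check is to plot the two background-subtracted channels from your existing recordings. True oxidation raises the 400 signal and lowers the 484 signal. A rise at 400 alone, especially in the dimmest cells, points to autofluorescence.

On the next slices, finish with 1 mM peroxide followed by 5 to 10 mM DTT to calculate fractional oxidation, since the groups may start from different baselines. Also repeat hypoxia in about 1 µM rotenone, which should spare an NDI1-driven response. If things remain ambiguous, matrix-targeted HyPer7 will help distinguish increased peroxide from a shift in glutathione redox state.

If the rise holds, report it as rescue with altered ROS compartmentalization: a fall in matrix oxidation is not required for hypoxic secretion. I would then record NAD(P)H and intermembrane space roGFP, expecting both hypoxic rises to return. A normal-looking intermembrane space signal would not show that the native source is restored, since peroxide may diffuse there from the matrix. Nor would it prove that ROS drives secretion, because NADH could also carry the response.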